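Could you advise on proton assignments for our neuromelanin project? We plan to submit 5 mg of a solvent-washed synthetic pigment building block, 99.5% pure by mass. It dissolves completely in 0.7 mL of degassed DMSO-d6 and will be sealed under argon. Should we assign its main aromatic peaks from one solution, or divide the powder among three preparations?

Air oxidation is the usual fear with such compounds, but degassing and argon take care of that.

Your plan does attribute a solution's peaks to the solid that supplied it, which can mislead when surface impurities dissolve more readily than the bulk. Natural neuromelanin behaves that way. Only about 5% dissolves, so loose compounds, including one at 7.2 ppm, look like pigment until re-extraction and diffusion measurements expose them.

For a trace to become prominent, though, most of the solid must stay behind. All of yours enters solution, so the impurities remain half a percent of what we measure and cannot account for the main peaks.

Use one solution, since dividing the powder would only weaken the signal. Dissolve the full 5 mg in 0.7 mL, and we will run an ordinary proton spectrum and assign it directly.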